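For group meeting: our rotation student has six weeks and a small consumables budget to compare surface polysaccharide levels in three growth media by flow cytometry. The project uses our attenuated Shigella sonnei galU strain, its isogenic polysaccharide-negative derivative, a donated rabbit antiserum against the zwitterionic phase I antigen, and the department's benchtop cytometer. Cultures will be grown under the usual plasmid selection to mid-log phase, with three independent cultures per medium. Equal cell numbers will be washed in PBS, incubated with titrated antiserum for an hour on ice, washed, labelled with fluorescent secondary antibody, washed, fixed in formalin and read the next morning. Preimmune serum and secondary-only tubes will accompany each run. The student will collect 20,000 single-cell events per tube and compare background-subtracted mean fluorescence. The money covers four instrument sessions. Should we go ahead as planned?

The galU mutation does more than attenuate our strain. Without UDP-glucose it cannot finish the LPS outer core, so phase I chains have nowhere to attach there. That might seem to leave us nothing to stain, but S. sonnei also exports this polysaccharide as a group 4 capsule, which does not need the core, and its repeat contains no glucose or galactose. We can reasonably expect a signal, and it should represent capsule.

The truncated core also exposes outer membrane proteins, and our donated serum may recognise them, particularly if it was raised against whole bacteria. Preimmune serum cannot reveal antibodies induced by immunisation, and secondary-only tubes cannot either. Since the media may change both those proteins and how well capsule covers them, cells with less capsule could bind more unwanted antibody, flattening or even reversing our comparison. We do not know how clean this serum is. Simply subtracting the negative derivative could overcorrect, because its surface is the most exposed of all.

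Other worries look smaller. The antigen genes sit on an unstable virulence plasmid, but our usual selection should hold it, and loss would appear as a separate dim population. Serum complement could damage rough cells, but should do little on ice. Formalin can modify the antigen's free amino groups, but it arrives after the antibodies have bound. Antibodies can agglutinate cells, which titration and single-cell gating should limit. The washes deserve more thought, however, because the cells we read must still resemble the cells we harvested. Will capsule stay on an unfixed, deep-rough cell for the whole procedure? First principles leave that open, and the answer so far rests on limited experimental evidence. Staining them live tends to give a faint, variable signal that later fixation cannot rescue, whereas dilute formalin given first preserves strong binding by polyclonal serum. Shedding is the likely explanation, though it is unproven. Our planned comparison could thus reflect handling more than medium.

We will collect the cells with one gentle spin, skip the initial wash, and agitate them overnight at room temperature in PBS with 0.5% formalin before staining. To deal with the unwanted antibodies, we will adsorb the serum against the negative derivative pooled from all three media. The first session will compare fixed and live portions of both strains to confirm that any gain is specific, leaving three sessions for one independent culture per medium each.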